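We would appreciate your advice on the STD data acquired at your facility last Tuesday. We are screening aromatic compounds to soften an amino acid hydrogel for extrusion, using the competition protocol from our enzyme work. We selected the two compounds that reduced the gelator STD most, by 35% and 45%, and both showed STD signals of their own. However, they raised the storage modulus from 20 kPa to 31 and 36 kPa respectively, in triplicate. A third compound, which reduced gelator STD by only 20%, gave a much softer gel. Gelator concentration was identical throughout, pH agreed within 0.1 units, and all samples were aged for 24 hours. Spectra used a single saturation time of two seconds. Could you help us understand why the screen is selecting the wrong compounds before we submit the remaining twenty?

Most likely, the screen is selecting compounds that co-assemble with the fibres and stabilise them. In an enzyme assay, reduced STD suggests displacement from a fixed site. Fibres have no fixed number of sites, so even a bulky, visibly exchanging additive can join them. Gelator STD can fall because tighter binding slows release or because the dissolved pool grows, so it can drop in stiffer, unchanged and softer gels alike. The additives' own signals show only that they contact the network.

A single two-second measurement also mixes transfer with relaxation, and reversing the ranking would be no more reliable.

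Before submitting the rest, I would compare these three with an additive-free gel:

- Measure dissolved gelator by quantitative proton NMR, using an external reference and a delay of five times T1. A decrease indicates more assembly, an increase indicates less (likely in your soft gel), and no change points to altered packing or connectivity.
- Run carbon-13 CP/MAS, which detects rigid material, on wet gels, since drying precipitates solutes. Broad additive peaks support incorporation, while sharp ones matching the pure compound suggest separate crystals. Weak additive STD without these peaks suggests surface contact.
- Record STD build-ups at about six times from 0.25 to 5 seconds. Initial slopes limit relaxation bias, but interpret them only alongside the two measurements above.
- Run each additive without gelator to exclude direct saturation.

For the remaining twenty, select by rheology and use NMR to explain the hits. Measure modulus, yield stress and recovery after high strain once each, then replicate the best five. Your third compound is the current lead, so try it through your nozzle now, checking that it holds its shape without expelling water.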